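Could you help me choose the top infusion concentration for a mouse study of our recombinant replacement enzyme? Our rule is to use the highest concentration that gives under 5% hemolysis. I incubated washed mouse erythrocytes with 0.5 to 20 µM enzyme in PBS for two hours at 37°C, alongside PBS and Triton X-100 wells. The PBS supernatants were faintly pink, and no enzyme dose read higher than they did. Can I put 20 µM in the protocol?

Approving 20 µM now could pass a concentration that breaks your rule. Washed cells can lyse in plain PBS, as your pink wells suggest, and protein can suppress that lysis. Subtracting PBS may therefore erase damage caused by the enzyme. So far, you know only that lysis did not exceed buffer.

1. Repeat the series, pairing each dose with equimolar bovine serum albumin (BSA) in the identical buffer. This defines 0%. Add mass-matched wells if the molecular weights are far apart.
2. Include Triton, PBS and time-zero samples, and report PBS on its own.
3. Convert supernatant absorbances at each dose to percent hemolysis with 100 × (A_enzyme − A_BSA) / (A_Triton − A_BSA).
4. If BSA climbs well above time zero, use fresher cells, shorten the incubation or titrate BSA.
5. Check any slight excess for dose dependence and against a second inert protein, since the enzyme may merely protect less well than albumin.

Then apply your 5% rule to the BSA-referenced curve to choose the concentration.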